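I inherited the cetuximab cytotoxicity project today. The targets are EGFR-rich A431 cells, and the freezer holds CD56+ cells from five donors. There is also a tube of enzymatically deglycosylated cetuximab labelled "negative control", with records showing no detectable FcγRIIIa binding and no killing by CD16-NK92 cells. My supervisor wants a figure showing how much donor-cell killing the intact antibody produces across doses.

I need to decide what counts as zero. That label rests on assays that can miss activity primary cells detect, so I will treat the tube as a weak antibody.

It could give a curve roughly 200-fold to the right of the parent's, with about 40% as much lysis at 1 µg/ml. Subtracting it would then make cetuximab look considerably less effective than it is. Those rough sizes are not established for cetuximab, so I need my own curves.

I will rest the effectors overnight and use five per target for three hours. Each donor gets both antibodies at identical tenfold dilutions spanning 0.0001 to 1,000 ng/ml. My zero will be effectors and targets with no antibody, and I will subtract that specific lysis from both series.

Both curves belong in the figure. If the deglycosylated one is still climbing, I will give its top-dose lysis and the shift at equal lysis. I would also check its purity, since about 0.5% intact antibody could explain such a shift. The label holds only at doses that match my zero.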